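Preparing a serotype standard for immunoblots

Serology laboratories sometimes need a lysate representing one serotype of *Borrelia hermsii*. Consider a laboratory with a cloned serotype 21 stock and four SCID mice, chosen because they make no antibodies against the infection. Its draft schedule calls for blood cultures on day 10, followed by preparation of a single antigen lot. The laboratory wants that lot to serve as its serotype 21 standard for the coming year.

Harvest as early as the required yield allows, choosing the day by typing serial samples in a pilot. On the draft schedule, most cultures are likely to be mixtures that even routine typing can detect. Antibodies select among serotypes, but the variants arise by spontaneous gene conversion. In a SCID mouse, they accumulate while the founder persists.

Day 3 is a sensible first sampling point because switching can still be undetectable then in immunocompetent mice. It has not been validated in SCID mice. Later samples from immunocompetent animals offer no guide, since their antibodies clear the founder.

Calculation cannot replace the pilot. Assuming equal growth, a switching rate of 0.0001 to 0.001 over 30 to 50 generations gives only 0.3 to 5 percent variants, which makes detectable mixtures seem less likely than they are. The reason for the discrepancy is unsettled.

Qualify the lot as follows.

1. Confirm the serotype of the inoculum and store its DNA.
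2. Keep the four harvests apart and limit their time in culture.
3. Amplify each vmp expression locus, and compare cut and uncut products with those of the inoculum. Surplus bands, or fragments adding up to more than the uncut length, suggest mixing if digestion was complete.
4. Examine sequence traces for overlapping peaks, whatever the best match says. Settle ambiguities by deep sequencing or amplicon cloning. The probability that n clones include a variant of frequency f is 1 − (1 − f)^n. Five clones miss a 20 percent variant about a third of the time.
5. Pool the cultures that satisfy the assay's purity requirement and confirm the protein by immunoblot. When few do, advance the harvest or reclone by limiting dilution, then retype.

Recombinant Vmp is an alternative for strictly specific assays, whereas expansion in medium alone still requires typing. Mixed lots may serve assays that ignore serotype. These expectations come from limited evidence, which establishes neither the variant fractions nor how other strains and doses behave.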